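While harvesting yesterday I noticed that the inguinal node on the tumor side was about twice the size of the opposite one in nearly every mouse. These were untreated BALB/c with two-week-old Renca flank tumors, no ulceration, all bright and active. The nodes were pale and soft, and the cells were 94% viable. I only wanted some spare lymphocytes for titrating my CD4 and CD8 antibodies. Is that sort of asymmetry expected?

Yes, that's expected. The inguinal node drains the flank, and two weeks of tumor antigen and inflammatory signals can easily double its size through lymphocyte recruitment and proliferation. Pale, soft nodes with 94% viability in healthy mice fit an ordinary reactive response.

The cells are fine for titrating CD4 and CD8. Draining nodes often contain proportionally more B cells, so your T cell percentages may differ from a naive mouse's, but both markers should separate clearly. Pool the two sides so every tube gets the same mixture, and stain today if the cells have been in the fridge, with a viability dye to exclude overnight losses.

I'd run six to eight twofold dilutions, starting at about twice the supplier's suggested amount, plus an unstained tube. Use 0.5 to 1 million cells in 50 to 100 µL, add Fc block, and stain for 20 to 30 minutes at 4°C, matching the volume and fixation to your real experiment. Gate on live singlets and choose the lowest concentration comfortably on the stain index plateau.

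If you run short, spleen works well after red cell lysis. If the panel is destined for digested tumors, check your chosen dilutions once on that material, since some enzyme preparations, particularly those containing dispase, cleave CD4 and CD8.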